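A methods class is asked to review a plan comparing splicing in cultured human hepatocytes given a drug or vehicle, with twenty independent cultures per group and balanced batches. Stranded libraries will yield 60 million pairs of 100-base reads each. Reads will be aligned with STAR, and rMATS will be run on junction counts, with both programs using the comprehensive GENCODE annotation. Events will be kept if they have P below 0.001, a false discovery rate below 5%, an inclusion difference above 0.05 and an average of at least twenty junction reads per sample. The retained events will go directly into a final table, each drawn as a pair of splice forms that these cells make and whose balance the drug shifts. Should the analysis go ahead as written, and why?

The statistical design is sound. Twenty independent cultures per group and balanced batches deal with replication and batch confounding, the depth is adequate, and the false discovery and effect size thresholds guard against chance and trivial shifts. What needs more thought is the claim that the cells make both forms in every drawing.

Could one form be entirely absent, given that the twenty-read filter pools both? That is largely covered, since an inclusion difference above 0.05 requires some reads assigned to each form.

But reads assigned to a form do not establish its whole structure. For a skipped exon, rMATS adds the upstream and downstream inclusion junctions into one count, so one can supply all the reads while the other has none. The comprehensive annotation contains many rare or incomplete transcripts, and can supply the missing connection without evidence from your hepatocytes.

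Suppose an exon is annotated as a cassette but serves in these cells as an alternative first exon. A drug that activates its promoter would increase the downstream junction alone. That could pass every filter and be drawn as an inclusion form the cells never make. Replication would not help, because the misreading would recur in every culture. Likewise, exons labelled mutually exclusive may actually be included together.

So I would run the analysis, but not send its output directly into the final table. First, check that each junction in each drawing has its own support, say ten uniquely mapped reads summed across a group and drawn from several cultures, using STAR's existing junction files. Second, inspect coverage for retained introns and mutually exclusive exons, where junction support alone is insufficient. Relabel or drop those that fail.

I expect most events to survive. I am confident the gap exists, but cannot say how many of your events it will affect.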